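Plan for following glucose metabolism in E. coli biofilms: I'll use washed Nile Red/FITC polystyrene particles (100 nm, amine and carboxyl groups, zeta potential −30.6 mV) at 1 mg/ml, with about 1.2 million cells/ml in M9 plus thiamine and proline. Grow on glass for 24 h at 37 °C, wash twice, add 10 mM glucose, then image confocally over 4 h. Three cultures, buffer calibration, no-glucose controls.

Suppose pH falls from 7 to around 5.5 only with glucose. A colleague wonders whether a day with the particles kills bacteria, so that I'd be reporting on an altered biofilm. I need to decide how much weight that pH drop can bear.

The obvious reading is that the cells ferment glucose and the resulting acids accumulate in the biofilm. A fall to about 5.5 over four hours is reasonable for E. coli, and the steady no-glucose controls tie it to the substrate.

Particle toxicity would undo this if it caused the drop itself or left a badly depleted biofilm. Polystyrene particles damage bacteria mainly when they are positively charged and bind the negative cell envelope. These carry some amines, but at −30.6 mV they are clearly negative overall, so substantial killing is unlikely. The small inoculum also has to multiply many times in their presence to make a biofilm at all. Both groups get the same exposure, and losing some cells would slow acid production, so it could not create a drop seen only with glucose.

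The obvious reading holds. I can report that glucose metabolism by living biofilm cells lowers the local pH by about 1.5 units, giving the spread across the three cultures.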